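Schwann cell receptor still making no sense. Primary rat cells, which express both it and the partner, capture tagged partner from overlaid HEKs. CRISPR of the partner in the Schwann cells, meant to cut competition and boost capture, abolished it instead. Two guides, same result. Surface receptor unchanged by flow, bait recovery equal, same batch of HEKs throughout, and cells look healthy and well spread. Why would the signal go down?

My best bet is that the partner binds itself across the contact. Tagged HEK partner would bind Schwann cell partner, which holds the receptor in cis, so the knockout removed the bridge. The possibilities, in order, are:

1. The partner bridges homophilically. Mix red and green partner-transfected HEKs, dissociated without trypsin, and shake for 30 to 60 minutes at 37°C. Mixed aggregates beyond vector controls would support this. If so, map the receptor interaction in cis.
2. The receptor binds in trans, but needs its own cell's partner for conformation, processing or clustering, which flow would miss. Compare receptor size on blots and recruitment to contacts, and keep both proteins coexpressed in binding assays.
3. The complex forms after lysis, with endogenous partner still bridging. Mix separately prepared lysates, and if capture persists, crosslink intact cocultures before harsher lysis.

The quickest discriminator is to overlay tagged partner HEKs on HEKs expressing receptor alone, partner alone or both, using a different tag on the lower layer's partner. Partner capturing partner without receptor, with receptor capturing it only when both are present, supports the bridge. Check first that the HEKs lack endogenous partner.

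Then rescue the Schwann cells with guide-resistant partner. A mutant that retains cis receptor binding but loses self-binding should fail to rescue a bridge. If aggregation is negative, try clustered partner-Fc binding to control and knockout cells.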